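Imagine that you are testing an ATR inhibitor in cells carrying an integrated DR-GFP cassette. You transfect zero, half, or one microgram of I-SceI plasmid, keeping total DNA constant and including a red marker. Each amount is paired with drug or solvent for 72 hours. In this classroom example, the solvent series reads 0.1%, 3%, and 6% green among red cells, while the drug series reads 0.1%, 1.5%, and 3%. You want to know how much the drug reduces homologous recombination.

Let us ask when dividing one series by the other would mislead us. Occasionally a drug makes an integrated reporter fluoresce even though no nuclease was supplied. Those extra green cells get counted as repair, so inhibition looks weaker or vanishes. Repeating the experiment preserves the error, and so does correcting for transfection. When that happens, you call the measurement confounded and repeat it with non-replicating plasmids cut beforehand.

Now look at the first number in each series. With zero I-SceI, both are 0.1%. Those are the same reporter cells, exposed for the same time to the same dose as the other wells. The drug has added no background, and we can proceed in the ordinary way.

First, apply consistent gates for live, single cells across all samples. Second, account for delivery, which we have done by scoring green cells within the red population. Third, divide drug by solvent at each nuclease amount. Here, 1.5 divided by 3 is one half, and so is 3 divided by 6. Fourth, calculate percent inhibition as 100 times one minus that ratio, with the subtraction done first. We get 50%. Removing the small shared baseline would barely move the answer. Fifth, repeat on independent days, calculate the ratio for each day, and report the average with its uncertainty.

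You can conclude that the treatment roughly halves recombination at this reporter. As always, check viability and cell cycle distribution before claiming that it acts directly on the repair machinery. You do not need a plasmid assay to rescue this measurement. When you move to another drug or another reporter line, however, include that zero point again, because its answer applies only to the pairing you tested.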